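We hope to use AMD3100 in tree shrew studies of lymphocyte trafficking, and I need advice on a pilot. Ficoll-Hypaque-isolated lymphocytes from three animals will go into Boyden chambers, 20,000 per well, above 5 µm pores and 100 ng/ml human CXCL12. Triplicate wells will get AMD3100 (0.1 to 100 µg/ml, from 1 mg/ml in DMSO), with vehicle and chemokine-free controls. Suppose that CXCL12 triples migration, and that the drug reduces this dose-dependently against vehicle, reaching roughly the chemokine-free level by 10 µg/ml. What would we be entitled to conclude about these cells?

My first question is whether fewer cells could cross because the drug kills them. To explain this result, it would have to disable about two thirds of the cells within a few hours. At 10 µg/ml, AMD3100 is roughly 13 to 20 µM depending on the salt, a range that mammalian lymphocytes generally tolerate well. Levelling off near spontaneous migration would also fit receptor blockade, whereas killing has no reason to stop there. I think toxicity is unlikely, and a viability stain and drug-only wells would confirm that cheaply.

Then I work out the solvent. That stock gives 1 percent DMSO at 10 µg/ml and 10 percent at 100 µg/ml. The latter can impair cells by itself, so I would disregard the top dose or remake it from an aqueous stock. However, inhibition is already complete at 1 percent, which is usually tolerable in a short assay, and it is measured against vehicle. With DMSO matched at each dose, solvent does not explain the effect.

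I would conclude that these tree shrew lymphocytes migrate in response to human CXCL12 and that AMD3100 blocks the response, most likely through a functional CXCR4 receptor. That fits the strong conservation of this ligand and receptor among mammals. About 10 µg/ml is a reasonable working concentration in vitro, and the pilot justifies proceeding to trafficking studies, although it does not establish which subsets respond or what dose is needed in the animal.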